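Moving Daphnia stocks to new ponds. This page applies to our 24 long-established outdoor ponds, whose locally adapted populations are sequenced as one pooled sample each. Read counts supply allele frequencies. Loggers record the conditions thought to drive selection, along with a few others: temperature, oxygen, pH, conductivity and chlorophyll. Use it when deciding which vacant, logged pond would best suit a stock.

1. Standardize all ponds' readings with one scaling, so differences are comparable.
2. Run one latent factor mixed model per variable. With so few ponds, estimating correlated effects together adds noise that can outweigh the double-counting from separate runs.
3. Stack the slopes as columns of B, with L SNP rows, because adding single-variable scores loses cross terms.
4. Calculate the geometric offset dᵀBᵀBd/L, where d holds home-to-destination differences. Prefer low values, which indicate less mismatch.
5. Repeat with each pond omitted to check stability, since the advantage is unconfirmed outside simulations.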